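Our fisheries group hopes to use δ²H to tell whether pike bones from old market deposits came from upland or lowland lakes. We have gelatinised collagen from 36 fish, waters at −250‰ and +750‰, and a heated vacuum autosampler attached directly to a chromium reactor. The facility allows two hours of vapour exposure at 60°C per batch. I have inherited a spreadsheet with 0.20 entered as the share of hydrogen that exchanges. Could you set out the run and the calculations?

The share of collagen hydrogen that appears exchangeable depends strongly on technique. With an online system run like yours, expect about 6%, or roughly 5–10%. Your spreadsheet reflects the older 17–25%, mostly measured offline and possibly raised by re-adsorbed moisture. Halving it for mild conditions still overshoots the typical value.

This could distort your lake assignments. For collagen near 0‰ treated with your light water, using 20% when 6% exchanged makes the answer about 44‰ too high. Replace that cell with a measurement for each fish.

1. Weigh two 0.3–0.4 mg portions into silver capsules, one for each water. Give every run open keratin standards, sealed reference waters and caffeine, which has no exchangeable hydrogen.
2. Flush the loaded carousel at 200 mL/min for at least 20 minutes, then evacuate it.
3. Equilibrate each batch with its water at 60°C for two hours. Remove the remaining vapour and analyse over chromium at 1100°C without admitting air.
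4. Find f = (δheavy portion − δlight portion) / (1000α), where α is the fractionation factor between exchangeable hydrogen and water. Report α, although choosing 1.08 over 1 moves f by only about half a percentage point.
5. For either portion, find δexchangeable = α(δwater + 1000) − 1000, followed by δnon-exchangeable = (δtotal − f × δexchangeable) / (1 − f).

Pairs should lie about 60‰ apart, with 45–105‰ plausible. Let the standards decide whether a run passes, aiming for precision near 2.5‰. A fraction of 5–6% needs no extra exposure time. Inspect vapour delivery if it is near zero, and look for residual water or contamination if it is well above 11%.

The 6% expectation rests mainly on one laboratory's work, and results elsewhere are mixed. Check it on a handful of pike first, and do not carry it over to hotter treatments or other materials.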